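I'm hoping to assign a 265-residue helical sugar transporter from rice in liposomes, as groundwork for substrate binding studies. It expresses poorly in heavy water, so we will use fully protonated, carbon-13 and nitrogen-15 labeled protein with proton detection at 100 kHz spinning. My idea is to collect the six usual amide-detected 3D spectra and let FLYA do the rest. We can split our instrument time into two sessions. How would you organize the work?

Record the six in the first session, and keep the second free until you have seen the coverage. In perdeuterated membrane barrels of similar length, those spectra can leave FLYA with only about a quarter of the sequence confidently assigned despite excellent resolution. There, one extra pair roughly doubles coverage and further spectra add much less. Whether this carries over to a protonated helical protein is unknown, so check early.

Run FLYA ten times and retain shifts that agree in at least eight runs. Count only segments of two or more residues, each with at least two assigned backbone atoms. Then let the gaps decide the second session.

- If the regions you need are covered, verify them and go on to binding.
- If many signals are missing even from (H)CANH, investigate motion and sample quality.
- If the linking peaks are faint or absent, try raising sensitivity first, for example by averaging the weakest spectra longer.
- If peaks have several plausible neighbors, try one full pair, either 4D (H)COCANH and (H)(CO)CACONH or 3D (H)N(CO)(CA)NH and (H)N(CA)(CO)NH.

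Reserve a second session now that is long enough for both spectra of a pair.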